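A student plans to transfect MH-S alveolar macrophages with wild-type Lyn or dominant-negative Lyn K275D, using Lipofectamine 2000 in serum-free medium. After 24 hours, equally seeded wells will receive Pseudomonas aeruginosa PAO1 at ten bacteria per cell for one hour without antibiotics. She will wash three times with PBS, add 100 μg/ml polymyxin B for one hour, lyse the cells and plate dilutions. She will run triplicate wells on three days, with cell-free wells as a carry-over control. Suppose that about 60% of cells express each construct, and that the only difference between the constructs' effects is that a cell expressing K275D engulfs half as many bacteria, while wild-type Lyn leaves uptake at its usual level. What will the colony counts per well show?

Let's start with what a colony represents: a bacterium that was engulfed, sheltered from polymyxin and still alive at lysis. We are counting across the whole well, so untransfected cells contribute too. If we set usual uptake to 1, the wild-type wells give 1. In the K275D wells, 40% of cells take up the usual amount and 60% take up half, giving 0.4 + 0.3 = 0.7.

Could we be counting surviving macrophages instead of uptake? Lipofection and PAO1 can both injure cells, and roughly 30% extra cell loss with one plasmid would mimic this effect. But both groups get the same reagent and the same short infection, and we have stipulated that the constructs differ only in engulfment. Any cell loss, like any intracellular killing, should therefore scale both counts alike.

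We should also consider whether extracellular bacteria could survive and blur the difference. After three washes, an hour in 100 μg/ml polymyxin B should leave very few, since that is far above the concentration needed to kill PAO1, and the cell-free wells check for survivors on the plastic. We should rinse the drug away before lysis so that it cannot kill the bacteria we release.

So we expect the K275D wells to give about 70% of the wild-type colony count, a reduction of about 30%, with cell-free wells near zero. For every 100 colonies from a wild-type well, we should see about 70 from a K275D well at the same dilution.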